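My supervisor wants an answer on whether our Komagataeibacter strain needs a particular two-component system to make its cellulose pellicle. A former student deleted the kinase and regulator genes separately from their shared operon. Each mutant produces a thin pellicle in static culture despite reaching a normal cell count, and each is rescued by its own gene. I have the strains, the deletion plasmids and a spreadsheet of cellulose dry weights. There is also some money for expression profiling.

It is tempting to say yes today, but I can think of two ways to get those weights. The cells may need the signal to make cellulose. Alternatively, they may be harmed by having only one of the proteins. A stranded kinase could feed other regulators, and a stranded regulator could be phosphorylated by another donor with nothing to reset it. Complementation repairs either problem. The explanations part company only when both proteins are gone, so the double deletion is my priority.

First, I will take the outer flanks from the old plasmids and join them with compatible primers. The deletion must be unmarked and in frame, with no functional domains left. I will verify that the singles meet that standard too.

Next, I will restore the pair in the double and the relevant gene in each single, keeping expression close to native. The parent and the three uncomplemented mutants will get empty vector.

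Then I will grow independent cultures of everything side by side and weigh the washed, dried pellicles. I will estimate how the double differs from the parent and from each single. I am fixing a 20% loss as meaningful for this project, so I can call the double normal only if its confidence interval excludes a loss that large. A wide interval leaves the question open.

A thin pellicle that thickens when both genes return means the system is needed for normal yield. A normal pellicle means it is dispensable in this medium, without ruling out a backup system or a role elsewhere.

In that second case, I will put each gene alone into the double and look for thinning, then try phosphorylation-site mutants to test phosphotransfer. I will also measure expression of the surviving partner and flanking genes. Support for the cross-talk idea is slight, and a construction artefact could explain the singles.

Finally, the profiling money goes first to the double and the parent, which define my candidate regulon. Anything seen only in the singles gets flagged as a possible side effect.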